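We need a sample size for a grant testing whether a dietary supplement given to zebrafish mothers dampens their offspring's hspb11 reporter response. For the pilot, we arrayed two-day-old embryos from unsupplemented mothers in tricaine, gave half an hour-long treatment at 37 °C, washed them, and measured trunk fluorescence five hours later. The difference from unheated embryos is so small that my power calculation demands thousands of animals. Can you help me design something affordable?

Nearly identical means like yours arise when embryos are anesthetized while being warmed. Heat seems to reach this reporter through increased muscle activity, which tricaine prevents. Your calculation is probably sizing an experiment to reduce a response that never occurred, and more animals will not fix that.

Redo the pilot with heated and unheated embryos, each with and without tricaine, using 20–30 per combination. Keep the hour at 37 °C, and verify that the drug-free embryos become more active. Immobilize those embryos only for measurement, 4–5 hours later. Calculate heated mean over unheated mean separately for each medium, expecting a rise only without tricaine. This also checks an effect whose evidence is limited to one line and heating schedule.

Base your power calculation on the smallest worthwhile reduction in the unanesthetized response. Include clutches from several females, because mothers are your experimental units. In the main experiment, omit anesthetic during heating and score movement, since the supplement could lower fluorescence simply by making embryos less active.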